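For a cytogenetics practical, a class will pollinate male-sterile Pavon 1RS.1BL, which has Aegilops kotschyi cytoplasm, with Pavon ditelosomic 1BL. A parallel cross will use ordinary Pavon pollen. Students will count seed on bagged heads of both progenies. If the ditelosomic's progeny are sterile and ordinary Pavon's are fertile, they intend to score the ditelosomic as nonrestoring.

**1. When would sterile progeny be too little evidence?**

They would be if the pollen parent contributed an intact 1B. Some such chromosomes barely restore in the F1 but work normally after a backcross to the maintainer.

**2. Does that concern apply here?**

No. Rf(multi) lies on the short arm of 1B. Ditelosomic 1BL lacks that arm, and the tester has rye 1RS in its place, so there is no copy for backcrossing to reveal.

**3. What should the class record?**

They should score the ditelosomic as nonrestoring, with no further crosses.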